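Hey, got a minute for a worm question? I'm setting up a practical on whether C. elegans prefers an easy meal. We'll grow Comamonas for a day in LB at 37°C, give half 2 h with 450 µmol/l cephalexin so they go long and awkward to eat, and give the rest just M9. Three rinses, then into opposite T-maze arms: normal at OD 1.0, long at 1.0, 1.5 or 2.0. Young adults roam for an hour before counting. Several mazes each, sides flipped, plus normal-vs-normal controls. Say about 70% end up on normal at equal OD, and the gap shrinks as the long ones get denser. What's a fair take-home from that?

The obvious reading is that worms discount food that's awkward to eat, and that offering more of it makes up for the trouble.

What could undo that is if cephalexin made the bacteria less nutritious, since extra density would compensate for that too. But if it takes something like 1.5 to 2 times the density to close the gap, you'd need the long cells to have lost very roughly a third to a half of their food value. Cephalexin blocks the dividing wall, leaving much the same cell material in longer packages. Both halves come from one culture, spend just two hours apart and get rinsed, and matching OD roughly matches biomass. Small shifts in protein, carbohydrate or fat are possible, but a loss that large is unlikely.

So, provided your normal-versus-normal mazes sit near 50:50, the simple take-home holds: worms prefer the easier meal, and a bigger helping offsets that preference. Have the students plot preference against OD and estimate where it reaches 50%, which gives a rough price for the extra effort.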